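What does an antibody actually select? Immunologists inject anti-CD4 to remove helper T cells and learn whether they protect mice against tumors. With one myeloma, the antibody can itself slow growth, probably because the tumor also carries CD4, so protective cells can look useless. An antibody finds every accessible cell bearing its target, including those nobody examined when the marker earned its reputation.

**Exercise**

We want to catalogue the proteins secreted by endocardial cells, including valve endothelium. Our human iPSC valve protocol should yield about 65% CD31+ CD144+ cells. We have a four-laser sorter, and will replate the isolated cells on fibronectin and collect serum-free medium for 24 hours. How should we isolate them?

**Solution**

The tempting choice lets the markers that measure yield define identity too. But a marker shared between populations gathers them all under one name. Just as anti-CD4 probably reaches the myeloma, CD31 and CD144 capture vascular endothelium, which even valve protocols produce. Vascular secretions would enter the catalogue as endocardial products.

Unlike cells in a mouse, these can be separated with extra stains. Fetal heart expression tells us which: LEPR is enriched in endocardium, including valves, whereas CLDN5 marks vascular cells. Avoid the classic endocardial marker NPR3, since valve endothelium lacks it.

Use antibodies against extracellular epitopes, and confirm that the CLDN5 antibody stains unfixed vascular cells. Gate live CD144+ singlets, set boundaries with fluorescence-minus-one controls, and collect LEPR+ CLDN5− cells, keeping CLDN5+ cells for comparison. The sort has had little testing, so pilot it on your line. Before collecting medium, check by qPCR that your fraction is enriched for ADGRG6 and depleted of PDGFB.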